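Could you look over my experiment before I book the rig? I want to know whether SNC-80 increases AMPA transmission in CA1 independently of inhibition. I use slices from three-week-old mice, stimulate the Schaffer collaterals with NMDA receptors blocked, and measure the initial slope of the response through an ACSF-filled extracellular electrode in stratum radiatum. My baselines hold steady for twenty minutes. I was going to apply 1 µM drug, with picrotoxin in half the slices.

Run the comparison with and without picrotoxin as planned, interleaving the slices. Keep stimulation submaximal, monitor the fibre volley, and cut away CA3 to limit bursting. Divide the slope after 10–20 minutes of drug by its baseline, and compare with vehicle. Enhancement that survives picrotoxin is independent of GABA-A disinhibition, whereas enhancement that vanishes suggests disinhibition. Confirm the receptor with a δ antagonist.

This question does go wrong in whole-cell recordings. There, the pipette washes out polyamines, which enlarges AMPA currents and can hide enhancement by δ agonists or tianeptine, both of which seem to lift polyamine block. Those experiments need 100 µM spermine in the internal, even at −70 mV. Your electrode sits outside the cells, so they keep their polyamines and you have nothing to add.

Direct enhancement has not appeared in every lab, so let your slices tell you whether it occurs. It is especially contested for µ agonists, some of which show only disinhibition in intact cells. Give any you try the same picrotoxin comparison.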